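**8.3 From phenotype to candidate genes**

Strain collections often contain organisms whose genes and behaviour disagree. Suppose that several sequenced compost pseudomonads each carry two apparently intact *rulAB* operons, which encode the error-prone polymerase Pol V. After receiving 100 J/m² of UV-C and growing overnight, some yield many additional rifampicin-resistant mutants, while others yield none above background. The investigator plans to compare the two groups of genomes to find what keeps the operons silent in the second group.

Before explaining silence, establish that it exists. Carrying several Pol V operons does not make a cell tolerant of UV. A sensitive strain may appear unresponsive at 100 J/m² although a small fraction of that dose raises its mutant frequency tenfold or more. The probable reason is that heavy killing removes potential mutants, after which regrowth disguises the loss. A genome comparison built on such scores may find differences related to survival and mistake them for regulators. Neither further replication nor a successful positive control prevents this error.

Score both groups again as follows.

1. Distribute independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m², using one medium, density and liquid depth. The low doses matter most.
2. Carry reference strains with and without Pol V through the entire series.
3. Sample each suspension at once. Survival is its viable count divided by that of the unexposed portion.
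4. Allow overnight regrowth in the dark, and determine the mutant frequency, *f* = resistant cells / viable cells.
5. Calculate induction = median *f* (exposed) / median *f* (unexposed) for every dose. Use a rank-based test and adjust for the number of comparisons.
6. Extend the range downward when the lowest exposure is the most effective or still kills heavily. An absence of killing throughout calls for a check of lamp output and shielding.

Report each induction value with its dose and survival. A strain enters the "not detected" group only when it remains negative across a series that includes low, well-survived doses. Earlier clear positives stand, though their size may be understated.

No optimal dose or safe survival threshold is established, and the evidence comes from few strains, so inspect each strain's own curve. If two groups remain, compare their genomes and test candidate genes by deletion and complementation.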